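Dear student,

When you call something inactive, what have you actually measured? Think of TRC40, which carries membrane proteins in an oily groove. Putting negative charges there dislodges its usual passengers, so it is tempting to call the groove dead. Yet a few Golgi proteins stay bound, possibly attracted by those very charges.

Or think of T7 promoters in engineered bacteria. However much repressor you supply, expression settles above background, and that floor rises with promoter strength. Perhaps polymerase gets a turn on newly copied DNA before the repressor returns. The chemistry differs, but each case punishes us for assuming a zero. That brings me to your project.

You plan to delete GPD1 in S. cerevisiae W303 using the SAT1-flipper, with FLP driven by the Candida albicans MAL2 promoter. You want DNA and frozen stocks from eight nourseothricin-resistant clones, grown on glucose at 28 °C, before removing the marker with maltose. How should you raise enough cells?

Your assumed zero is the recombinase before induction. Like the altered groove it is still there, and like the T7 promoter, MAL2 leaks under repression in this host. Cells probably keep excising their resistance as they grow. Under selection you could get so little growth that you reject good clones, and without it you could bank a mixture.

You also need a fact that neither example predicts: these strains grow poorly in liquid containing nourseothricin, yet grow on agar containing it. So keep them on plates for as long as the cassette must stay. Streak on YPD with 10 or 75 µg/mL, including the parent to confirm that your dose stops it. After two to three days, spread one colony per clone over about 2 × 2 cm of fresh selective agar. A day or two later, scrape some cells into water for DNA, and the rest into 15% glycerol for storage at −80 °C.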